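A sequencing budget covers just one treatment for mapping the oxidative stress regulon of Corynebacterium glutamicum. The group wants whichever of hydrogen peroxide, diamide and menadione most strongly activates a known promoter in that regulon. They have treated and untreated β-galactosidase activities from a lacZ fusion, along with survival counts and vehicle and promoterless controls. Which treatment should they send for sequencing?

Choose the treatment by quantitative RT-PCR of the promoter's transcript against a steady reference. Activity arises from transcription, then translation, then enzyme survival, so roughly:

Activity fold = mRNA fold × relative yield of active enzyme per transcript.

Each oxidant can lower that yield differently, and none of the existing controls measures it. The budget could therefore go to the gentlest compound instead of the strongest inducer. Let activity decide only if every dose spares preformed enzyme in extract and preserves activity relative to lacZ mRNA in a constitutive fusion.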